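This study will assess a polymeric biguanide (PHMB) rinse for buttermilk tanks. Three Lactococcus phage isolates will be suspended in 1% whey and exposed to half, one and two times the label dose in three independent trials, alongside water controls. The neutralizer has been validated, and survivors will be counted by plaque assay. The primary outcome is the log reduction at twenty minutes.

Because PHMB can aggregate phages that remain infectious, lost plaques may exaggerate kill despite successful neutralization. We will therefore first calculate separate titers from consecutive tenfold dilutions at 0, 2, 10, 20 and 30 minutes. Dilutions must agree within counting error, and no rise over time may exceed the water control's scatter. Repeated violations will be reported, without averaging, as "not quantifiable, aggregation suspected." Otherwise, we will report log₁₀(control titer ÷ treated titer) as a reduction in plaque-forming units, since stable aggregates could escape both checks.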